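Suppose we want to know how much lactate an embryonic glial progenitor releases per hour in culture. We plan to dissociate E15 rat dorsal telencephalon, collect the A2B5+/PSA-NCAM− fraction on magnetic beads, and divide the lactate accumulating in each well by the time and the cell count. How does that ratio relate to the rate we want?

Beads capture cells by antigen, and some neurons in this tissue also carry A2B5. With neuronal fraction f, we therefore have:

Measured rate = f × neuronal rate + (1 − f) × progenitor rate.

After sorting, f is roughly three quarters. Because those neurons bear the selecting antigen, stricter washing cannot bring f near zero. Selective culture does, reducing them below detection by staining. So grow the sorted cells on fibronectin/laminin in DMEM-F12 with Bottenstein–Sato additives and 10 ng/mL bFGF for seven days, passaging twice. Confirm that an aliquot lacks βIII-tubulin, then measure lactate from that culture.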